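About 2 kDa is all that the protease SPRTN usually removes from histone H1 when activated by short, blunt DNA. The remainder can merge with the uncut band, so a gel suggests that nothing happened.

Screens for self-cleaving DNA can make the opposite error. Carried-over salt lets intact strands fold up and keep pace with cut ones, suggesting a reaction that never occurred. Either way, different molecules land together and are read as one. We ask users to review submissions like this one with that in mind.

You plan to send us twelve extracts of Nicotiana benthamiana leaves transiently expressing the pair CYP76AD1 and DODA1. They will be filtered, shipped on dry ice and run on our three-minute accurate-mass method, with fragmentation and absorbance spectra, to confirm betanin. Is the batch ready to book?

This request names a host-finished product with almost no separation. Isomers that elute together are pooled under the requested name. Our fast peak would be your merged band: m/z 551.15, a 389 fragment and absorbance near 538 nm would all appear to confirm betanin, however little you had.

With no glucosyltransferase supplied, expect chiefly gomphrenin I, which gives those same signals. A leaf enzyme probably glucosylates betanidin at position 6 rather than 5, though the identification has little independent support. Please book our 20-minute C18 gradient instead, running 2–22% acetonitrile in 0.1% formic acid, and send both standards. We will check that they resolve, match retention times, and confirm with separate spikes.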